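Dear student,

Anyone studying DNA binding would assume that if a protein holds on just as tightly after a thymine's methyl group is removed, the methyl didn't matter. Yet affinity can survive the loss of an important methyl, probably because the complex settles into another shape and makes up the energy.

A cell biologist might likewise acquit the protease plasmin on seeing the surface protein annexin A2 still clipped when plasmin is inhibited. But a second protease leaves a fragment of almost identical size. Both people are watching an outcome that can be reached in two ways.

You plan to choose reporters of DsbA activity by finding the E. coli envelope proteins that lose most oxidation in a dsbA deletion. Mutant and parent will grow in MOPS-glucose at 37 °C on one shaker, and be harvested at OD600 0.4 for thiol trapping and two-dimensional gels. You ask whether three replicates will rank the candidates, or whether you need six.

You too are removing one contributor and inspecting only the end result, which a substitute can keep nearly normal. Your deletion corresponds to the missing methyl or inhibited plasmin, and your label to the affinity or fragment. Your substitute comes with the shaking: given ample oxygen, some periplasmic proteins form disulfides without DsbA, probably by air oxidation. Good substrates could sink to the bottom of your list, and six replicates would only put them there more precisely.

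Aerated cultures understate DsbA dependence even when aeration is matched, so spend the extra gels on a second condition. Grow both strains in completely filled, sealed 15 mL screw-cap tubes beside the shaken pair, starting with three replicates of each. Inoculate thinly, and on opening, immediately put 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA. Rank proteins by their wild-type to mutant ratio of label per protein, separately for each oxygen condition, and use each reporter under the condition in which it responds.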